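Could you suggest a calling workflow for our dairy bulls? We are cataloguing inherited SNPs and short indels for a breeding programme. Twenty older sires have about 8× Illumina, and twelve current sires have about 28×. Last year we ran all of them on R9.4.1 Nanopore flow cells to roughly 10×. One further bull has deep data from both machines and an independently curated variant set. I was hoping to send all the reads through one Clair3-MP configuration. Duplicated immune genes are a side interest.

Split the herd by Illumina depth. The same Nanopore coverage that should help the older sires could double or triple the error in the current ones. At 8×, short reads leave gaps in the evidence that long reads can fill. At 28×, most sites are already clear, and sparse, noisy reads mainly contribute doubtful candidates and contradictory indels in repeats. Training on your coverage mix does not prevent this.

1. Confirm each animal's mapped depth on both platforms. Treat the better single-platform callset as the result to beat.

2. Call bulls below about 15× Illumina jointly, which should cover the older sires. Call the current sires from Illumina only. They would need Nanopore approaching 30× to gain overall, and the gain would be small.

3. Keep short-read indels for the current sires even if you top up Nanopore, since genome-wide indel accuracy tends to fall while SNPs improve. Your duplicated immune genes may be an exception. With around 30× from each machine, error in such regions can fall by about half, but do not count on that at 10×. Any catalogue assembled from different callsets by region or variant type needs validating as such.

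4. Test the plan on your curated bull, making sure he was not used in model training. Downsample him to 8× and 28× Illumina, each paired with 10× Nanopore. For both pairings, call each platform separately and the two together.

5. Obtain separate SNP and indel F1 scores for the whole genome, homopolymers, tandem repeats and duplications. Divide (1 − joint F1) by (1 − best single-platform F1). Accept joint calling for a group only when this is under one for the variants you need.

Let that test overrule my thresholds. They rest on limited human data, labs do not all agree, and cattle, newer flow cells or another caller may behave differently.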